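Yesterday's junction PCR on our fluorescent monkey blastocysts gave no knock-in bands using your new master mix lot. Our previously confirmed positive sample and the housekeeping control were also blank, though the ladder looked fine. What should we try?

With both controls blank, this is a failed PCR and says nothing against your knock-ins. The new master mix lot is the first suspect, followed by a setup or cycling error, then degraded or inhibitory template. Keep the remaining blastocyst material frozen until the controls work.

Run the new lot beside the old one, or any trusted polymerase, in the same block. Give each the housekeeping primers with 10 to 20 ng of purified monkey DNA, the junction primers with your confirmed positive, and a water blank. Thaw and mix everything fully, use fresh water and primer dilutions, and check the program, especially the hot-start activation step.

If only the trusted mix works, set the new lot aside and send the lot number and gel image with a replacement request. If both work, yesterday was probably a setup slip. If neither does, try another cycler and fresh primers. If purified DNA amplifies but your positive lysate doesn't, dilute it 1:5 and check that the proteinase K was inactivated, usually for 10 minutes at 95°C.

Once the controls are back, repeat the embryos with 1 to 2 µl of lysate per 25 µl reaction, using nested PCR if material is scarce. Keep yesterday's tubes too, as they still contain template and may amplify when seeded into working mix.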